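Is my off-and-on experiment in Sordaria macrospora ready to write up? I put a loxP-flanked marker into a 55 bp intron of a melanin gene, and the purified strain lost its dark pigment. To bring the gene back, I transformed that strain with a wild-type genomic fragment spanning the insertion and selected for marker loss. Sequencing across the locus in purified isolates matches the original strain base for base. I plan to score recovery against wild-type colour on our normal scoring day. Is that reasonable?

Yes, score against wild type as planned. That standard can mislead after Cre excision, which leaves a loxP behind. In a short intron, this remnant can reduce gene function even with the splice signals preserved, so insertion just upstream of the start codon is preferred for Cre reversal. Findings vary among labs, so anyone taking that route should check their own excisants. Your replacement restored the exact native sequence, leaving nothing extra in the intron. Grow the repaired, disrupted and wild-type strains together from equal inocula and report their colours.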